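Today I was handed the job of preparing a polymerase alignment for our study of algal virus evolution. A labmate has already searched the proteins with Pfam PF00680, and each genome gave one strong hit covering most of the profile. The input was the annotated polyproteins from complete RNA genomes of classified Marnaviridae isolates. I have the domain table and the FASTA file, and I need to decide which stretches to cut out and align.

Can I take these matches at face value? PF00680 can mislead when it is used to claim viral origin for proteins from cellular organisms. Its source alignment has included reverse transcriptase relatives, so it can give good scores to the maturases and retroelement proteins in their genomes. With that kind of input, I would split the alignment into viral polymerase and reverse transcriptase groups and see which profile each hit preferred.

My input, though, consists of polyproteins from classified RNA virus isolates. Their origin is already established, these viruses encode no reverse transcriptase, and no host proteins were searched. The profile is only locating a domain that I know is there, so competing profiles would have nothing to sort out.

I will go ahead in the ordinary way. I will extract each hit using its envelope coordinates, align the regions, and look over the conserved catalytic motifs to make sure none was clipped. Then I will trim the poorly aligned ends, record the Pfam release, and pass the alignment on for tree building.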